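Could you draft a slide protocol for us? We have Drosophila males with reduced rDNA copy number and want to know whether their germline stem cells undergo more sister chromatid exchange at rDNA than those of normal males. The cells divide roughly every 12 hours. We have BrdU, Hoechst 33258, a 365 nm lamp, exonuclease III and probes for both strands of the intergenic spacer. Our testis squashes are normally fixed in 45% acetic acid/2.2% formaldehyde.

The most important change is to replace that fixative with **13% acetic acid/4% formaldehyde**. A short exposure to 45% acid is enough to allow hybridization in DNA that contains no BrdU. The likely cause is acid damage that opens either strand to the exonuclease. The resulting signal on the wrong chromatid could create or obscure apparent exchanges in both genotypes.

Add 1 mM EDTA to your solutions, leaving it out of the enzyme reaction and the preceding rinse.

1. Feed BrdU for 16–18 hours to cover one S phase. Keep some brothers on plain food and process them identically.
2. Prepare the fixative from 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid.
3. Let dissected testes swell in 0.5% sodium citrate for 5–10 minutes, then fix for 4–5 minutes.
4. Squash them and freeze the slides in liquid nitrogen. Flick off the coverslips, dehydrate in ethanol and air-dry.
5. After rehydration, incubate with RNase A (37°C, 15 minutes). Postfix with 4% formaldehyde/PBS, dehydrate and dry.
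6. Apply Hoechst 33258 (0.5 µg/mL, 15 minutes), then expose to 5,400 J/m² from your 365 nm lamp.
7. Rinse and add exonuclease III (3 U/µL, 37°C, 15 minutes).
8. Wash, transfer to 50% formamide/2× SSC (room temperature, 10 minutes), and pass through cold ethanol.
9. Add denatured, chilled probes and hybridize (37°C, 16 hours). Never heat-denature the slides.

Examine the plain-food brothers first, because their slides should be practically empty of signal. If they are not, the fixative is your first suspect, and you should test weaker acid until they are blank with chromosomes still well spread. In BrdU-fed males, the spacer probes should occupy opposite sisters wherever no exchange occurred.

The 13% figure comes from bench experience, and the artifact's size has not been measured, so let these controls decide whether you can compare the genotypes.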